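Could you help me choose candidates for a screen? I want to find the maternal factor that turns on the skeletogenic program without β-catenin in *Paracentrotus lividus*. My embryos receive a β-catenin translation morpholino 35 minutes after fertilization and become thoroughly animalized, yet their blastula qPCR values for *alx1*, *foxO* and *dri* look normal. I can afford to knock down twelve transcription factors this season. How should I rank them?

Hold the order, because the activator left in your embryos is probably β-catenin itself. Those genes depend on it, and roughly 20 minutes of translation following fertilization supplies enough for near-control transcript levels. Injection at 35 minutes leaves that supply intact, even though the embryos go on to become animalized. Use your next spawning to deliver the morpholino into unfertilized eggs, and compare their blastula RNA with that of uninjected siblings and siblings treated on your current schedule. Loss of expression in the egg-injected group alone would remove the premise for your screen.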